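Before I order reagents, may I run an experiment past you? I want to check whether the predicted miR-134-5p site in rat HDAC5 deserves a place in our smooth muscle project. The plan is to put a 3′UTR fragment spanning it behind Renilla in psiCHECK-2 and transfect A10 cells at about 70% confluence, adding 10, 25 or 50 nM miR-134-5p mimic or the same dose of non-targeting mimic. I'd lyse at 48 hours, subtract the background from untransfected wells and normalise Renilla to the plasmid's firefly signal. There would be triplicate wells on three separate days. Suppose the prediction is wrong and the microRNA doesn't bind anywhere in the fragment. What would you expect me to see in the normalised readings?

Let's start with what this assay relies on. It is usually run in easily transfected lines such as HEK293, and it needs enough light to measure, working silencing machinery and two reporters that respond alike to everything except the insert. A10 cells have the machinery, but smooth muscle cells tend to transfect less well. Could we end up dividing one background reading by another? We would need signals within a few times the blank for that to matter, and luciferase is sensitive enough that modest transfection usually clears it comfortably. Both genes sit on one plasmid, so differences in delivery largely cancel.

Next we can ask whether the mimic could move the ratio without touching our fragment. Renilla and firefly have different promoters and transcripts, so a change in cell state, or a chance site in either transcript, could affect them unequally. To fake a convincing hit, we would need a selective shift of roughly 20 to 30%. General effects on growth or translation mostly divide out, the dose-matched control covers the burden of added RNA, and coding-region matches are usually weak. Nothing here gives us a specific reason to expect a shift that large.

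So, if the microRNA doesn't bind, we should see essentially the same Renilla-to-firefly ratio with miR-134-5p as with the non-targeting mimic at 10, 25 and 50 nM. Setting each matched control to 1, we would expect values near 1, with rough scatter of 10 to 20% and no reproducible downward trend. Raw counts may fall in both arms at the highest dose. The plan is reasonable to order for. A perfectly complementary sensor would confirm that a flat result came with active mimic, and if we do see repression, a seed mutant would tie it to the predicted site.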